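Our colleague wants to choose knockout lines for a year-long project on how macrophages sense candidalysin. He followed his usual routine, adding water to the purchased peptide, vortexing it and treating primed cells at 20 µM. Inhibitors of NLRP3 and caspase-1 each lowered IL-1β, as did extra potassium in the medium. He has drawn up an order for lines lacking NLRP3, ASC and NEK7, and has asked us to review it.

Most reviewers would approve the order because three interventions agree. However, all three would also block a response to engulfed particles, and candidalysin in water can be mostly microparticles, masking its real potency. Knockouts could simply confirm that artefact. He should first dissolve fresh powder in neat DMSO, since adding DMSO afterwards is unreliable. He should then check dilutions microscopically and repeat the inhibitors at about 1 µM and lower, with matched vehicle. Experience elsewhere is mixed, so he should test both preparations together and order only if dependence persists without microparticles.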